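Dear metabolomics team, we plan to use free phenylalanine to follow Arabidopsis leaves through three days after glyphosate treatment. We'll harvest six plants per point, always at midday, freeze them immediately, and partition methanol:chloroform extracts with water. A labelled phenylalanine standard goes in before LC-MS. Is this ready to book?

Daily metabolic rhythms would be most people's concern, but your fixed harvest time covers them.

We would question the assumption that extraction merely moves molecules. A step chosen for one job can also alter susceptible compounds. Chemists removing a protecting group with hydrochloric acid sometimes lose a ring's bromine too, probably because the acid reverses bromination.

Your susceptible compound is arogenate, which glyphosate can raise. About half becomes phenylalanine during partition with water, so you could miss a real decline or report a false rise. Your standard tracks losses and won't reveal this gain.

Please replace the water with cold 1% 2-amino-2-methyl-1-propanol at pH 10, which holds conversion to about 5% or less. Freeze-dry the upper phase and redissolve it in 80% methanol with 1 mM NaOH. Then book our zwitterionic HILIC method. Arogenate also forms phenylalanine ions in the spectrometer, so we must separate the two and identify phenylalanine by retention time.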